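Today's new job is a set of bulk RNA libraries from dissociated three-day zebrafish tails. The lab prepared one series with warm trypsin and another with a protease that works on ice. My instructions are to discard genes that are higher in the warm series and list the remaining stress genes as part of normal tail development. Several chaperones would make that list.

This subtraction assumes that cells on ice stay silent. They transcribe less, but still turn on heat shock genes and a cold response of their own. Both could land on my developmental list. Nobody has established how large that error is, so I need to measure synthesis directly.

I need replicates of three conditions. Each digestion gets 10 mM 4-thiouridine for 30 minutes under foil. Matching unlabeled digestions provide background and show whether the dose disturbs expression. Intact larvae get the same labeling, and their tails are homogenized immediately.

I will alkylate the RNA for 15 minutes at 50°C using 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate, then quench with DTT. Variants mimic labeling, so I will mask positions with over 25% mismatches or under ten reads. Each gene's rate is its T-to-C conversions, at quality 20 or better, divided by reference T bases sequenced.

Rates at least five standard deviations above the gene mean get flagged. Genes flagged only in labeled digests point to handling, while those also high in intact larvae may just turn over quickly.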